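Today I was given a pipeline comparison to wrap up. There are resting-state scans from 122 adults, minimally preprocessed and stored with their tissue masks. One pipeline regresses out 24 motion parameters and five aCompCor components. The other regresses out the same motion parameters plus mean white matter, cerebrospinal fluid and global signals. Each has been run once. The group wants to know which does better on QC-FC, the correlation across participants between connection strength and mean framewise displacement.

Ordinarily I'd compare one run of each, which can mislead when a pipeline includes ICA-AROMA, particularly ahead of DiCER. Its random start shifts even cohort-level QC-FC, and I'd need about ten full reruns to report a mean and range. But these two pipelines are deterministic regressions on stored inputs. The aCompCor components come from ordinary PCA, so rerunning would return the same numbers. The existing runs are enough. I'll compare signed mean and median absolute QC-FC, and put an interval on the difference with a paired participant bootstrap.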